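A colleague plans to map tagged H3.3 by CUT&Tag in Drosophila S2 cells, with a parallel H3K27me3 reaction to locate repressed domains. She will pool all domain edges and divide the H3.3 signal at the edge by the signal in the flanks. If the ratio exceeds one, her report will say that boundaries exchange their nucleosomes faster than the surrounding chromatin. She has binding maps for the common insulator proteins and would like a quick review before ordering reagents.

The ratio measures H3.3 enrichment and should be reported under that name. Because both deposition and removal set abundance, it cannot by itself show faster exchange.

There is a specific reason for care in S2 cells. Averaged low-salt H3.3 peaks at dCTCF-bound boundaries and several other classes, while metabolic labeling of new histones falls at the same position. GAGA factor sites show a rise in both. That mismatch is known for low-salt extracts, and it isn't established whether CUT&Tag shares it.

Since exchange is her question, the main revision is to add CATCH-IT labeling from S2 cells, with nucleosome density shown next to it. The density matters because these positions are nucleosome-poor, which could depress labeling. She should also replace the pooled average with groups defined by proteins bound within 1 kb, as pooling can mask opposite patterns. Within each group, she should overlay mean CUT&Tag and labeling signals across edges and flanks. An H3.3 rise without a labeling rise rules out using H3.3 as the proxy there.

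I recommend going ahead with the labeling arm added.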